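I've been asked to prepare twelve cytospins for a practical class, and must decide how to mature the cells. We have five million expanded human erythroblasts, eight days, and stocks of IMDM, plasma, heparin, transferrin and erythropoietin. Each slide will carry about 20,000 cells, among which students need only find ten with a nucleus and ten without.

I'd be taking the base medium simply because it's on the shelf, and an unexamined background can depress a result that then gets attributed to the cells. IMDM does this, for unknown reasons. Even with 10% plasma, it gives about 20–30% enucleation on day 8, whereas human plasma-like medium with erythropoietin, holo-transferrin and 2% serum gives over 50% and more cells.

That matters if someone needs a high yield or interprets the rate. My students will do neither. At 20%, a slide holds about 4,000 enucleated cells, and they need ten. I'll use our IMDM with the usual supplements, feed on days 3 and 6, and spin the slides on day 8.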